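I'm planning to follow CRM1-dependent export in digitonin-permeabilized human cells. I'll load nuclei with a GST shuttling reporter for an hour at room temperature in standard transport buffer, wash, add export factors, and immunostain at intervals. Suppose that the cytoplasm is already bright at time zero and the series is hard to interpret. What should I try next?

You are relying on a wash to clear protein from a large insoluble surface. Many weak contacts can together outlast rinsing, leaving signal that gets credited to the process under study. RNA researchers see a similar pattern, of unknown mechanism, when membranes meant to catch only protein-linked RNA keep free RNA too. Your equivalent is the residual cytoplasm, where reporter that never entered a nucleus could pass for exported cargo.

GST cargo can stick to those remnants, so put 0.01% Triton X-100 in both the loading and export mixes. On limited evidence, it clears background slightly better than 1% BSA, and nuclei still load and exclude antibodies. Don't retreat to 0.1% BSA for fear of leaks. Test for them by confirming that a PARP antibody stays out after the full incubation and that loaded nuclei retain reporter without export factors. Then follow export as nuclear reporter intensity divided by DNA stain intensity, in at least 30 cells per time point.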